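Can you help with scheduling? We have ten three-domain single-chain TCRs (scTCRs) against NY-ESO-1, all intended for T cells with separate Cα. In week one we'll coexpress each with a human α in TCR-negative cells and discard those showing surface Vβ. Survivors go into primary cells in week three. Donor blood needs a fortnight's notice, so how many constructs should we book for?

Your booking depends on a filter that offers the unwanted partner an open field. Associations that would mostly be outcompeted in real use flourish under those conditions, so the filter catches good candidates along with bad. In week one, no β will be sequestering α and no Cα will be occupying the scTCR. Since nearly any lone α rescues these constructs, you could reach week three with nothing to test, having discarded your best receptor.

I can't predict how many will pass a fair screen, so book after running one. Allow time first to make CDR3α point mutants and confirm that, with Cα, they retain surface expression but lose multimer binding. Restoration by each one's intact parental α will then measure Vα replacement.

Next screen both versions with parental and several unrelated human α chains, adding a nonparental β of a different Vβ family, Cα, or both. Include scTCR-only and scTCR-plus-Cα controls. Advance those with low Vβ staining under β competition, little restored binding, and strong unsilenced binding when α and Cα are both present.

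Order enough blood for each finalist's mutant with parental α, and with Cα as background, because replacement missed in the line can still appear in primary cells.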